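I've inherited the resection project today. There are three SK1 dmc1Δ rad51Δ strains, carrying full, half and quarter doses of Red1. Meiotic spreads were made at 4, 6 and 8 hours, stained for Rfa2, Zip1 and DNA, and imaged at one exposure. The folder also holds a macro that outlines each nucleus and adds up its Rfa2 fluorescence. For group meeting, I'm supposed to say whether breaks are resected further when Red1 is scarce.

These images arise from antibody binding Rfa2 wherever it sits. Some coats resected DNA, but some collects in big clumps in DAPI-poor areas, apart from Zip1 polycomplexes. Even rad50S cells, which cannot resect their breaks, have them. Clumps get commoner as Red1 drops, so the macro could manufacture my trend. Subtracting background won't remove them.

Here is what I need to do.

1. I'll stain rad50S versions of all three Red1 genotypes alongside fresh samples. A break-free control could miss aggregates that need breaks.
2. I'll use Zip1-positive nuclei and check spindle separation. The quarter-dose strain fails to arrest, so 8 hours may be too late.
3. I'll draw a whole-spread outline and a chromatin mask, leaving the latter undilated with its holes open.
4. I'll define clumps by large area and weak DAPI, fixing cutoffs on rad50S and applying them blind. A brightness rule might discard long, real tracks.
5. I'll score clump frequency in at least 100 nuclei per strain, keeping clump-bearing nuclei throughout to avoid unequal selection.
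6. For chromatin outside clumps, I'll calculate summed intensity − (retained area × background per pixel).
7. I'll divide clump intensity by whole-spread intensity, both background-subtracted, since that share isn't established.

Corrected rad50S should sit near baseline, and strain differences should withstand modest cutoff changes. Otherwise, I can't infer resection from these images.

Masking is an unvalidated precaution anyway, so my answer about length must come from a hotspot Southern. Resection smears the break fragment downward, and longer tracts destroy restriction sites, giving bands above the parental fragment. I'll take their fraction of lane signal, subtract time zero, and measure break levels separately. Low Red1 can truly lengthen tracts, so a blot pointing the same way won't vindicate the macro.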